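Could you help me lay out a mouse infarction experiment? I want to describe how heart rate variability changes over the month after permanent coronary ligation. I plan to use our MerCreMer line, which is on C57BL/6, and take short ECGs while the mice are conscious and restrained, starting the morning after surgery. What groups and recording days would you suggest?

Settle the background first, or you could spend the entire cohort on a null result. Under restraint, infarction leaves variability nearly unchanged in homozygous C57BL/6 MerCreMer mice. Their heterozygous hybrids with 129/Sv fall about 60–80% below unoperated controls, counting any effect of the operation. Findings vary from lab to lab, so let your own animals decide.

1. Compare SDRR and RMSSD between infarcted and sham C57BL/6 mice. Existing recordings will do, or you can take ten-minute ECGs a week after surgery.
2. If variability is clearly lower after infarction, keep your line.
3. If it isn't, confirm the infarcts and make sure the groups were large enough. Then try a pilot of infarcted and sham C57BL/6 × 129 F1 hybrids. About half of the infarcted hybrids will die, so allow two to 2.5 per required survivor.
4. Schedule the main recordings for days 3, 7, 14 and 28, with shams throughout. Drop the first morning, when heart rate is slowed and surgery and buprenorphine confound the reading.
5. Enroll the full cohort in the strain that gives a clear fall against shams with acceptable survival.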